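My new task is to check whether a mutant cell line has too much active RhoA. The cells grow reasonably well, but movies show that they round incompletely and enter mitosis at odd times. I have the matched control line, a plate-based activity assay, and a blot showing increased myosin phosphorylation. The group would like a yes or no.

I should assay G2 and G1/S fractions of both lines alongside unsynchronized cultures. If a fraction f of cells has k times the normal activity, a mixed lysate reads about 1 + f(k − 1), so a doubling in a tenth of them would give just 1.1-fold. I will use RO-3306 for G2 and double thymidine for G1/S, verify enrichment by DNA content, and lyse as each block ends, before the lines drift apart. Serum starvation would deplete the G2 cells I need. My answer will come from comparing genotypes within each condition across three independent experiments.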